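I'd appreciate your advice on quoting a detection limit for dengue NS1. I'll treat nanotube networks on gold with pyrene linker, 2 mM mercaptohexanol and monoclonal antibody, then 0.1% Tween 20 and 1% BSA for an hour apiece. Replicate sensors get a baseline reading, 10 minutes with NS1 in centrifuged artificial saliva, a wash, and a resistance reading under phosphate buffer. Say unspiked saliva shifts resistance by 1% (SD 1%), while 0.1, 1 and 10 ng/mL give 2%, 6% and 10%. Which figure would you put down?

The usual rule of the blank mean plus three standard deviations comes from well-behaved solution assays. It assumes that the blank matches the sample matrix, that scatter is similar near the limit, and that signal rises steadily with concentration. Your design fits reasonably well, since the blank is the same saliva, readings are taken under the same buffer, and the response is monotonic. Your threshold is therefore 1% plus 3%, or 4%.

Nanotubes do respond to protein adsorbed directly on them, so I considered whether the signal could arise without antibody capture. However, mercaptohexanol covers the gold, Tween and BSA cover exposed surfaces, and you wash before reading. Unspiked saliva moves the resistance by only 1%. To explain the extra five points at 1 ng/mL, a trace of NS1 would have to stick efficiently to a surface already exposed to ten million times that concentration of BSA. That is unlikely. An irrelevant-antibody sensor would support a formal specificity claim, but I would not expect it to change your figure.

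The other risk is quoting more precision than the spacing allows. The 2% response at 0.1 ng/mL is only one standard deviation above the blank, while 6% at 1 ng/mL is five above it. Your points rise by four percentage points per decade, so logarithmic interpolation crosses the threshold at roughly 0.3 ng/mL, a concentration you have not tested.

I would put down 1 ng/mL in centrifuged artificial saliva, described as the lowest tested concentration exceeding the blank by three standard deviations. You can add roughly 0.3 ng/mL as an interpolated estimate. Keep the matrix in the claim, because patient saliva would need its own blank and limit.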